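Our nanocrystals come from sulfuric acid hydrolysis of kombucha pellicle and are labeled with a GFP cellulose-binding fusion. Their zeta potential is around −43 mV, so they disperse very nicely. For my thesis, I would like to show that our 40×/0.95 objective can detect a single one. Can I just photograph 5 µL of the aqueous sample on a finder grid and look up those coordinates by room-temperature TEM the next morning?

Your grid is wet for the first picture and dry for the second, and that zeta potential only describes stability in liquid. Overnight, the retreating water can sweep charged crystals into clumps far from your recorded coordinates. Photographing an already dry grid is no remedy, because GFP loses much of its brightness.

Deposit them in 1% gelatin instead. It immobilizes them as separate, fluorescent particles that TEM can still make out, and the food-grade kind is fine.

Dilute the labeled stock to 0.002 mg/mL and add the same mass of 2% gelatin. After 15 minutes in a 45 °C bath, bring it back to room temperature. Let 5 µL stand on a Formvar/carbon finder grid for 2 minutes and wick away the excess. Go straight to the fluorescence microscope and pick spots clear of the bars. Next morning, load the dry grid as it is, since stain or rinse water might dislodge the crystals.

Look for a lone rod whose neighbors match the fluorescence pattern. That check matters because validation is still sparse. A match demonstrates single-crystal detection, though it does not tell you what fraction you detect.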